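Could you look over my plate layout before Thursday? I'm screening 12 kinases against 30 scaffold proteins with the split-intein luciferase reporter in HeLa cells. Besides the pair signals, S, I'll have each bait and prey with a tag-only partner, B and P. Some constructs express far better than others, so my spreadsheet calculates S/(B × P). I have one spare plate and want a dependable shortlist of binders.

Use that plate, in the same run, for about 80 pairs unlikely to bind. Include unrelated partners and cover your whole B × P range.

Your spreadsheet assumes that tenfold more B × P brings tenfold more background. The rise can be much smaller, and then the ratio rewards poor expression and may barely beat raw signal.

Regress log S on log(B × P) using just those negatives. Replace your ratio column with observed log S minus the value that line predicts, and shortlist the pairs lying furthest above it.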